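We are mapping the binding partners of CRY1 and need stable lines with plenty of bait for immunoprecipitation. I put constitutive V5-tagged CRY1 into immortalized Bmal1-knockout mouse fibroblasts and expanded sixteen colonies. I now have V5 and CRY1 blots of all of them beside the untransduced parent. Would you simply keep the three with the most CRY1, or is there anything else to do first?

Yes, ranking by abundance suits these cells. It becomes misleading when sustained CRY1 expression inhibits CLOCK-BMAL1, lowering both endogenous CRY1 and the PER proteins that stabilize it. In that setting, a functional clone can end up with less total CRY1 than its parent. Your host lacks BMAL1, so that transcriptional drive is already gone and the transgene cannot withdraw it.

Start with the V5 blot and exclude colonies that lack a full-length product or show mostly fragments. On an unsaturated CRY1 blot, add the tagged and endogenous signals in each lane and divide by that lane's total protein stain. Express the result relative to the knockout parent grown under the same conditions.

Repeat the measurement on the strongest candidates after a few passages, and freeze three that remain clearly above the parent. Before scaling up, run a small V5 pull-down beside untransduced cells to confirm that the tag is accessible and that you recover enough bait.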